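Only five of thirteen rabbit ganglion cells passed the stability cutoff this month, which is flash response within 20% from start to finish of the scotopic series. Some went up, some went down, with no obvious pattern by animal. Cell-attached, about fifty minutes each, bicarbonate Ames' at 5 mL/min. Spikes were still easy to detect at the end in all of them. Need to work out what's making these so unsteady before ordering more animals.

My best bet is that the cutoff is failing stable cells because the response estimates are noisy. With Poisson-like variability, ten flashes averaging five spikes give about 14% error at each end, or 20% on the difference. That alone would fail roughly a third of perfectly stable cells, in both directions.

You can test this with existing data. Compare odd and even trials within each starting block, then bootstrap the start-to-finish difference expected at your actual trial counts. If that predicts something like eight failures in thirteen, you have little evidence of drift. Also plot response and spontaneous rate against time, comparing matching conditions.

1. If it is sampling noise, use 40 to 50 reference flashes at each end, at roughly half-saturating strength, and subtract baseline firing over a fixed window.
2. If the changes are real, adaptation is the next suspect. Cells still recovering from mounting or searching gain sensitivity, while cells tested soon after a bright background lose it. Look for trends within the first and last blocks. Start only when two checks five minutes apart agree, and fix the final recovery time. In primate On parasol cells, dim backgrounds can also leave later dark responses larger. That may not hold in rabbit, but if your checks are in darkness, see whether they repeat better on a dim background where responses are linear (try 0.05 R*/rod/s).
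3. Temperature or perfusion may be wandering, particularly if response timing and spontaneous rate change too. Your flow is reasonable, but gravity feeds slow as they empty. Do a fifty-minute run without tissue, measuring flow, chamber temperature and pH. Aim for temperature within half a degree and pH near 7.4, with steady bubbling and short, gas-tight tubing.
4. The pipette may be disturbing the cell, even with easily detected spikes. Look for changing waveforms, bursting or a tightening seal. If you find them, use a looser seal without sustained suction and keep the holding current near zero.

I'd do the reanalysis and dummy run before ordering. If neither explains it, give the next preparation's first cell only reference flashes in darkness for fifty minutes. Stability there implicates the series itself, while drift points to the preparation or recording.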